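If an official Bacillus reference strain shows no fatty peptides in a mass spectrum, you might conclude that its species makes none. You could be quite wrong, because other isolates may make them readily. One laboratory strain has a broken activating enzyme, while in other reference strains the absence is unexplained.

Becoming a standard doesn't make a stock typical, and its oddities turn up in our results. Try that thought on a human genetics experiment.

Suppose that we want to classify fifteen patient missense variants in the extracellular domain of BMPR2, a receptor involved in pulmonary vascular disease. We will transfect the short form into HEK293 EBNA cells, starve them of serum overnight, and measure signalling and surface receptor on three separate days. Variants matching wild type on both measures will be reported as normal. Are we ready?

Once again, one stock speaks for all the others. The production line is our reference strain, and receptor function is our spectrum. But where the bacterium lacks an ability, these cells may have an extra one. On limited evidence, they can make a defective variant look normal on both measures, possibly by folding it unusually well. We might dismiss the cause of someone's disease.

We therefore need another stage, because this line alone cannot justify a normal call. Retest every passing variant in endothelial cells and an unrelated non-production line. Judge it against benign and pathogenic controls in each, and report it as normal only if it passes in both.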